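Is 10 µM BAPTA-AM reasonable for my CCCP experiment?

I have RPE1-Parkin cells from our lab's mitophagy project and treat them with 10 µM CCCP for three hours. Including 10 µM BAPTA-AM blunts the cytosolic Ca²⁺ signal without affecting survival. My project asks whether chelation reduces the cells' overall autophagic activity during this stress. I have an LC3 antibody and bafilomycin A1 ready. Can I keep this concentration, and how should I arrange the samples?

The deciding detail is that overall autophagy is your subject, so yes, keep 10 µM.

That dose causes trouble when someone measures mitochondrial clearance and claims a calcium requirement peculiar to mitophagy. BAPTA-AM can suppress the common degradation pathway, so they must find a concentration that leaves it working. For you, such suppression is the very effect being tested. Selecting a dose because it leaves flux unchanged would select away your answer.

Run an ordinary turnover experiment:

1. Set up four groups: vehicle, BAPTA-AM alone, CCCP alone, and both drugs. Match the solvent and use the loading conditions you have already checked.
2. Give each group two wells. Add 200 nM bafilomycin A1 to one for the final two hours of the three-hour treatment, and solvent to its partner.
3. Harvest them together, blot for LC3, and normalize LC3-II to a loading control, keeping the bands unsaturated.
4. For each group, subtract the value without bafilomycin from the value with it. This difference estimates flux. You need both lanes because LC3-II can accumulate through either increased production or reduced breakdown.
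5. Repeat on independent days. Compare flux under CCCP with and without chelator, reporting the difference and its uncertainty. The two groups without CCCP tell you whether basal turnover is affected too.

If the bafilomycin-dependent increase shrinks with chelator, you can report that BAPTA-AM reduces general autophagic flux under your conditions. If it does not, report that you detected no reduction, bearing in mind that a noisy blot can hide a modest change.

As with any inhibitor, attributing the effect firmly to its intended target takes independent support, such as a genetic perturbation of Ca²⁺ signaling. Your present question can be answered at the concentration you planned.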